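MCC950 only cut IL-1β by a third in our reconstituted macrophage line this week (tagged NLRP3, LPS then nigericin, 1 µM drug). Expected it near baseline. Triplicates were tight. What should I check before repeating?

My best bet is that the line makes too much NLRP3, or that the tag or sequence makes it less drug sensitive, but rule out the drug first because that is easiest. At 1 µM, MCC950 should nearly abolish a wild-type response, and tight triplicates won't reveal a shared error.

I would check these in order.

1. Check the stock and timing. Use a fresh aliquot, recalculate the dilution, and add it 30 to 60 minutes before nigericin. Keep it present throughout, since it is reversible and easily lost in a medium change.

2. Check the construct. Sequence the whole insert, because some activating variants reduce sensitivity, and blot against endogenous NLRP3 in primed wild-type macrophages. If expression is much higher, sort a dim population or reduce induction. If you have a bulky or dimerizing tag, try a small or monomeric one.

3. Look at release with LPS alone. If it is already high, IL-1β may have accumulated before the drug arrived. Add MCC950 with the LPS, then change to fresh medium containing drug before nigericin. If release with LPS alone persists, look for NLRP3 puncta. A tag that clusters NLRP3 can cause resistance even with early dosing, probably by loosening the closed conformation that MCC950 binds. Such constructs should still respond to 0.5 to 2.5 µM oridonin added before priming.

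4. Consider excessive stimulation. Prolonged nigericin can kill cells independently of NLRP3, spilling pro-IL-1β that many ELISAs partly detect. Try 5 to 10 µM for 45 to 60 minutes, and blot supernatants for mature p17.

5. Check the ELISA range. Saturated vehicle wells would understate inhibition, so rerun leftover supernatant at higher dilutions if they were near the top standard.

For the repeat, run your line beside wild-type macrophages with vehicle and 0.01, 0.1, 1 and 10 µM MCC950. Include LPS alone and the unreconstituted knockout, and measure LDH too. Poor inhibition in both lines points to the drug or protocol, while a shifted curve only in yours points to the construct or its expression. Signal from the knockout means NLRP3-independent release.

If only your line stays resistant despite a correct sequence, rebuild it with untagged NLRP3 at near-endogenous levels.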